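## Streptozotocin and cytokines kill more than beta cells

When you injure cultured mouse islets with streptozotocin (STZ), it is natural to read islet death as beta-cell death, because STZ enters through GLUT2. That selectivity depends on dose. Over 16 hours, 1 mM STZ specifically reduces the living beta-cell population, but 1.5 mM kills nearly all islet cells, including non-beta cells. Why the non-beta cells die isn't established.

Cytokines also kill both populations. After 40 hours with TNF-alpha (1000 U/ml), IL-1beta (50 U/ml) and IFN-gamma (1000 U/ml), expect about half of islet cells to be dead.

These effects hold for intact islets from male C57BL/6 mice, cultured in 11 mM glucose and 10% serum. Selectivity isn't established for other species, female islets, dispersed cells, brief pulses, STZ doses between 1 and 1.5 mM, or other cytokine doses, so measure it there too. In living mice fed a high-fat diet, the usual expectation still fits: glucagon-positive islets remain after 150 mg/kg STZ removes nearly all beta cells. That evidence is unquantified staining, so how completely non-beta cells survive isn't established.

## Counting survivors by cell type

Start with flow cytometry, using a beta-cell reporter such as tdTomato and a viability dye such as FVS520. Disperse the islets after treatment and include cells shed into the medium. The assay is working if you can resolve living beta cells, living non-beta cells and dead cells, with heat-killed cells falling in the dead gate.

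Dying beta cells lose tdTomato, so you cannot assign dead cells a type. Calculate each type's survival relative to vehicle, and check cell recovery with counting beads.

## Choosing the STZ dose

For selective injury over 16 hours, titrate STZ and use 1 mM rather than 1.5 mM. This reduces beta cells specifically, but do not assume it removes them all. Compare vehicle with 0.5, 1 and 1.5 mM STZ, dissolved immediately before use. Count both populations at your chosen cytokine dose as well before attributing that death to beta cells.

Lower the STZ dose if both populations fall, and keep a dose at which only beta cells fall.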